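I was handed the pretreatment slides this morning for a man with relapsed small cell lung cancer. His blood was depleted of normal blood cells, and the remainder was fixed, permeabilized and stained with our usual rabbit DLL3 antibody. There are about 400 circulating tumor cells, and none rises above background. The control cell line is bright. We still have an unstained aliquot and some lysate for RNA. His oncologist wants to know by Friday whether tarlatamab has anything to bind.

What does our antibody actually recognize? The datasheet says the cytoplasmic tail, but tarlatamab binds outside the cell. Altered splicing could remove our epitope and spare the drug's, so his tumor might still respond. The bright control tells me nothing about his splicing, and counting another 400 cells would repeat the same blind spot.

I need to stain the spare aliquot for the extracellular domain, preferably at the drug's site and without permeabilization, using an antibody validated with our fixative. I also need to amplify and sequence the tail-encoding region from his RNA alongside the positive line. Total transcript counts would hide an isoform.

Surface staining plus altered splicing would support a false negative. Two negative stains and little transcript would support low expression in these cells. Low scores are unfavorable on average, evidence for the splicing explanation is thin, and these checks aren't clinically validated, so I shouldn't promise anything.

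For now I'll write: "DLL3 cytoplasmic epitope not detected. Extracellular domain not assessed, so tarlatamab binding is undetermined. This stain alone should not exclude treatment."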